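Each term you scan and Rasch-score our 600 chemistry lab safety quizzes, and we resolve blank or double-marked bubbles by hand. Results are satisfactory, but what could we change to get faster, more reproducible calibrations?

The biggest gain is likely to come from replacing most of the hand resolution with fixed scoring rules. I'd score blanks and true double marks as incorrect, while keeping separate codes for them in the raw file. Review the scanned image only when a mark is ambiguous, such as a partial erasure, or when resolving it could change a pass to a fail or the reverse. Record those decisions in a corrections file with the student ID, item and reason, so every rerun gives the same result.

Next, anchor the item difficulties instead of estimating them afresh each term. One good term of 600 students is ample for a reference calibration. If the quiz is unchanged, you can then reuse one table converting raw scores to Rasch measures, and results needn't wait for recalibration. If questions rotate, retain a common set spread across topics and difficulties, ideally at least ten items, and calibrate the new ones against them. If students run out of time, treat unreached items as missing for calibration but incorrect for grading.

Each term, check for drift above about 0.5 logits, mean squares outside roughly 0.7 to 1.3, and negative item-total correlations, which often reveal a wrong key. Release drifting items from the anchor set, and ask whether teaching has changed or answers have circulated. Very easy safety questions can show erratic outfit from a few slips, so keep them if the content is essential.

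Have one saved script take the scan export, key, corrections and anchors through to the report, and archive them together with the software version. Try it on last term's data first and compare pass decisions with your hand-resolved results.

If you can supervise the quiz online, single-choice questions would remove scanning and double marks altogether. If you stay on paper, prefilled student IDs and a printed example of how to change an answer should cut the exceptions cheaply.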